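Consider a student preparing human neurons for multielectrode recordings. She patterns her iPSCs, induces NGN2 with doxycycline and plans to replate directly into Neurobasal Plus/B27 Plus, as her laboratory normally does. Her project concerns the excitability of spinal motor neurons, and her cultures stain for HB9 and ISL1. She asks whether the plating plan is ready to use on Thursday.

Recall when that medium causes trouble. It nudges newly induced neurons toward posterior fates, so anyone who wants forebrain cells should give them a retinoid-free week first. Now look at what she is making. Spinal motor neurons are already posterior, and she has no forebrain identity to protect. The delay is unnecessary here. She should replate straight into Plus on Thursday, confirm her motor neuron markers as she ordinarily would, and begin recording as the cultures mature.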